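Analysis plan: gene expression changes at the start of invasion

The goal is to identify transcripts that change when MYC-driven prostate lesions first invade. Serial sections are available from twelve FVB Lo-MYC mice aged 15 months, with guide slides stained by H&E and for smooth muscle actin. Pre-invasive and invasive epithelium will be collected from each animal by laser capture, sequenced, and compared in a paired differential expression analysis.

The gene list depends on labeling regions correctly before capture. Cribriform lesions frequently lack muscle yet remain in situ, so selecting by actin would contaminate the invasive pool with precursors and blur real differences.

Sections flanking each capture slide will be stained for p63. The carcinoma pool will accept only infiltrating glands devoid of basal cells on both flanks, with benign glands staining positively. Confined cribriform glands retaining basal cells will count as pre-invasive. Buds extending from them into stroma will form a separate apparent microinvasion pool, even when bland, because atypia dips at this stage.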